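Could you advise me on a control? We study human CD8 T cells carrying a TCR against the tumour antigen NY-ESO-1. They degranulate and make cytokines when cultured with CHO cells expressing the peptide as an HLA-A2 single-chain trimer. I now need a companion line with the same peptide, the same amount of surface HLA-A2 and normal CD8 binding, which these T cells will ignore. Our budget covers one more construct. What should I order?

Order your trimer with valine 152 changed to glutamate (V152E), counting from the start of the mature heavy chain. T cells respond even to weakened ligands, so most helix substitutions leave some activation. The familiar hotspot mutation K66A can leave recognition too, and can lower surface expression despite the tethered peptide, spoiling your density match.

V152E can silence unrelated TCRs, but the evidence covers only two specificities. Test yours on high-expressing clones matched to wild type. After three hours of coculture, CD107a, IFN-γ and TNF should all equal the untransfected-cell background.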